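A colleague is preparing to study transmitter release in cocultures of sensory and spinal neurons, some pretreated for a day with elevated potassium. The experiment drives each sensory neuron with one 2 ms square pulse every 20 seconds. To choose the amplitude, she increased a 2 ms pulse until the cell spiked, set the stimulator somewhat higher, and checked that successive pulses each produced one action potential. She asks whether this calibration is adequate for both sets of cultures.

Her calibration is appropriate, and she can proceed. Stopping at the first spike from a square pulse causes trouble when that threshold is used to claim that a treatment left excitability intact. A fast onset can fire a neuron before its sodium channels inactivate, even when the same cell would fail during slow or sustained input. A claim of that kind needs ramps and stronger, long steps as well.

Here, the only stimulus the neuron will receive is a 2 ms pulse every 20 seconds. It never has to respond to a gradual depolarization or sustain a train, and she calibrated with the very waveform she will use. Its ability to fire a weakened cell is useful for her purpose. A ramp threshold would not help her choose the amplitude.

She should continue setting the current cell by cell, apply the same margin in both groups, and confirm a presynaptic spike in every sweep she analyzes. No further stimulus protocol is needed for this calibration.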